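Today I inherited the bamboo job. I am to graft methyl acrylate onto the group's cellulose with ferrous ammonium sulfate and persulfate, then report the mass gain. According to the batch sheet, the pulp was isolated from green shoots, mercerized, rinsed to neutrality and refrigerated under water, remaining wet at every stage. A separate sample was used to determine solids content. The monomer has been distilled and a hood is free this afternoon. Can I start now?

My first question is whether the reagents can get into this fiber. If it had been dried after mercerization, I would give it 24 hours in water, because drying probably shuts the pores and can nearly abolish grafting. But this pulp has never dried and is sitting in water now. There is no drying to reverse, so I will start this afternoon.

I will use the solids content to take the equivalent of 0.5 g dry, and bring the total water to 100 mL. With a condenser fitted in the hood, I can work under air. The equimolar initiators go in at 40 °C, at a few millimolar as a first guess. After 10–15 minutes I will slowly add monomer to 0.24 mol/L and allow two hours at 60 °C.

Then I will wash with water, Soxhlet-extract with acetone for 72 hours, and dry. I will report the gain as a percentage of the calculated starting dry mass, once re-extraction leaves the weight steady and I have confirmed a stronger ester band.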